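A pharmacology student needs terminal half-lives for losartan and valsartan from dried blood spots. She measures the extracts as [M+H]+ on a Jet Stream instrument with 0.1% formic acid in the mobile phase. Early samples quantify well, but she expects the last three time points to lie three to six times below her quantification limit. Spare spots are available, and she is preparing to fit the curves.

**1. What should she do before fitting?**

She should try to recover the late points, because early ones may reflect distribution and give too short a half-life. Her most promising move is to exchange formic acid for 1 mM ammonium fluoride. On this source, most protonated sartans gain about an order of magnitude. Assuming only two- or threefold would wrongly suggest that her final samples are beyond reach.

**2. Could she judge the exchange using the laboratory's herbicide check standard?**

No, because the benefit belongs to particular compound classes. Negative-mode phenoxy herbicides, like perfluorinated acids, typically change by a modest 20–40%. Even for sartans the evidence is limited, so she must test her own drugs.

**3. How does she get from that test to half-lives?**

She injects replicate 5 ng/mL standards with each additive, flushing between them and allowing for shifted retention. The fluoride-to-acid ratio of mean areas gives the gain. She then finds where the weaker transition reaches a signal-to-noise ratio of 10 in blood spot extract, recalibrates and analyzes the spares with labeled surrogates. Regressing ln(concentration) on time for quantifiable terminal points gives half-life = −0.693 / slope.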